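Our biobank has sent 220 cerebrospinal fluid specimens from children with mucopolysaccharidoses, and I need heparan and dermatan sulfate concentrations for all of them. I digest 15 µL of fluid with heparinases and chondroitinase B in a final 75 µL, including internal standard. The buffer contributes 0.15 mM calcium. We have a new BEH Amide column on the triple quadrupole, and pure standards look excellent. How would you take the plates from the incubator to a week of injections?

Your concentrations will come from disaccharides that the enzymes cut from the sugar chains. Several are isomers with shared transitions, so their peak areas are trustworthy only while the column separates them. Simply heating and filtering leaves calcium in the sample, and even dilute calcium digests reportedly degrade BEH Amide separation quickly. Overlap can then raise your results. Include EDTA for the column's sake, even though heat ends the reaction.

Beforehand, estimate total calcium as buffer calcium + specimen calcium × specimen volume / digest volume. Assuming roughly 1.2 mM in the fluid, yours is 0.15 + 1.2 × 15 / 75, or about 0.4 mM. A final 2.5 mM EDTA covers that and the magnesium comfortably.

Also obtain 30 kDa regenerated cellulose plates, avoiding polyethersulfone and polypropylene, which can give intense PEG-like background. Screen a water and acetonitrile rinse for peaks 44 Da apart.

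Take specimens, calibrators and blanks through the same steps:

1. Once incubation is over and the enzymes no longer need calcium, add 3.9 µL of 50 mM EDTA, calculated as 75 × 2.5 / (50 − 2.5).
2. Heat the sealed plate for 10 minutes at 95 °C.
3. Pellet debris for 5 minutes at about 3,400 × g.
4. Transfer the supernatant to the cellulose plate and repeat that spin.
5. Dilute the filtrate 1:1 with acetonitrile in glass inserts.

Condition your new column with processed pooled fluid until separation is stable, then monitor a pool's retention, widths and isomer resolution all week. That check matters because the benefit is an unquantified observation and calcium's role is assumed.

Fear of suppression is a poor reason to skip EDTA. Measure it using treated and untreated aliquots on a spare column. Should it be large, divert EDTA to waste as it elutes or lower the dose, keeping an excess.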